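Flickering bars are used to discover why a visual neuron prefers one direction of motion. Because every bar stimulates many overlapping inputs, the recorded sum can conceal differences in their shapes. Those have to be mapped input by input.

Estimates of how people correct movement errors also suffer from pooling. A fit to every trial blends initial learning with practised performance, and understates the later correction rate. Both problems arise when components that behave differently are analysed as one.

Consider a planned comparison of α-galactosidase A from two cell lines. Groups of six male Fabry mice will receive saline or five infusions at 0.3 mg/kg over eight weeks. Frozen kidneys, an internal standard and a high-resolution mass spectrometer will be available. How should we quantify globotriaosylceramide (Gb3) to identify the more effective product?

Gb3 is a family of molecules, and summing a family lets unaffected members mask affected ones. Its species correspond to the neuron's inputs or the session's trials, although they are sorted by structure instead of position or time. A persistent group would push the products' ratio toward one, suggesting equivalence.

Fabry mouse kidney has such a group: mono- and di-hydroxylated Gb3 stay essentially unchanged while treatment lowers non-hydroxylated Gb3. Scan positive ions over m/z 750–1600 with 2 ppm tolerance, allowing 15.9949 Da per extra hydroxyl. Quantify against the standard, normalize to protein, and sum each class for every mouse. Rank the products on non-hydroxylated Gb3, and give separate results for the two persistent classes.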